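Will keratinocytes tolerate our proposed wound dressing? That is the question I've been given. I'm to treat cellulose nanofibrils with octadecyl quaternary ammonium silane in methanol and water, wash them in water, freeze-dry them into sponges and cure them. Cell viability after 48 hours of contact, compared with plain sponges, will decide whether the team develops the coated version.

Healthy cells would be falsely reassuring if my sponges carried no coating. That is a real risk at the traditional pH 4, where one type of nanofibril, at any rate, keeps essentially no silane when washed before curing. At pH 8 it keeps silane and becomes positive, with some roughly 10 µm particles that my cells would also meet.

I'll mix the silane at pH 8 for 2 h at room temperature, then react for 24 h. Only material with a positive zeta potential and added infrared bands near 2850 and 1467 cm⁻¹ after water and ethanol washing will go onto cells.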